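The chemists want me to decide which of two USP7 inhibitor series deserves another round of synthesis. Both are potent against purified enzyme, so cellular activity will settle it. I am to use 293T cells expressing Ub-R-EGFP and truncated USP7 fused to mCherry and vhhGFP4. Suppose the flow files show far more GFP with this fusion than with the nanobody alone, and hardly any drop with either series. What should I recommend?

I can't blame permeability yet. In this system, a catalytically dead fusion can stabilize the reporter almost as well as the active one, and potent inhibitors can look nearly inactive. Beating the nanobody alone doesn't establish catalysis, since that control also lacks the enzyme's bulk and binding surfaces. The effect depends on tight binding, perhaps through shielding or residual catalysis under inhibitor.

I need the R35Q variant of vhhGFP4. It restores the inhibitor response and costs about half the stabilizing activity, which I can afford.

I'll transfect the reporter with active, dead and no-enzyme R35Q constructs, plus mCherry alone. Duplicate wells will get vehicle, test compound or 10 μM FT671 for at least 16 hours. At 24 hours after transfection, I'll compare GFP at matched mCherry.

The dead fusion should be dim, and FT671 should suppress the active one. Once both checks pass, I'll rank the series by dose response. Until then, my recommendation is to drop neither.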